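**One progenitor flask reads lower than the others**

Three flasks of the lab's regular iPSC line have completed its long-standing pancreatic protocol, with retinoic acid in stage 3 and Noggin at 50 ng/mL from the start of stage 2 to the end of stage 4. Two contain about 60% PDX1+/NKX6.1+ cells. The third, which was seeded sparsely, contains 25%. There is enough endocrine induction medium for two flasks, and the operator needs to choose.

Advance the two flasks with the higher double-positive percentages. This ranking becomes suspect when progenitors are made without a BMP inhibitor, since an intestinal program, visible as CDX2 within NKX6.1+ cells, can then accompany good counts and very poor endocrine yield. These flasks had Noggin for the whole of stages 2–4 under an established protocol, so the ordinary reading stands and no additional panel is needed. Induce as normal, take the routine C-peptide/NKX6.1 measurement afterward, and correct the seeding density on the next run.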